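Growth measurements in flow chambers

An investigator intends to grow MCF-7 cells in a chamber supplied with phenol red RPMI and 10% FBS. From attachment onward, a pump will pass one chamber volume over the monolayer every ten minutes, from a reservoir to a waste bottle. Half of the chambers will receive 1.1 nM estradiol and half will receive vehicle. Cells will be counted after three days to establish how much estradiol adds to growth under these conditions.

The outflow goes to waste, so medium that has touched the cells never returns to them. This matters because of how ER-positive breast cancer cells behave in static wells. There, MCF-7 and T47D cells release something that builds up in unchanged medium, raises baseline growth and reduces the additional response to estradiol. Short assays in plates therefore call for complete daily replacement of medium and treatment.

In this chamber, the pump delivers 144 chamber volumes a day and carries released material away as it appears. Whether the factor inhibits estrogen signaling or already drives the same ER-dependent growth is unsettled, but neither action can build up in medium that leaves within minutes. A manual medium change would have no old medium to remove.

The ordinary comparison is therefore the right one. Run both groups at the planned flow rate, count the cells three days after treatment begins, and divide the mean estradiol count by the mean vehicle count. Report that ratio as the growth response to added estradiol in this perfused medium.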